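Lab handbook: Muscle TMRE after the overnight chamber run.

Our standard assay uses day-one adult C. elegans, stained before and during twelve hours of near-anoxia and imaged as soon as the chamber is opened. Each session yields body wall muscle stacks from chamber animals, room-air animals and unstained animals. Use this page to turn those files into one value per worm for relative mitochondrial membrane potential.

1. Subtract the unstained background and mask mitochondria permissively in single slices, because projections and strict thresholds favor bright spots.
2. Detect compact puncta identically in both groups. TMRE stains hypoxia-induced protein aggregates, even in wild type, and these can conceal depolarization.
3. Dilate the puncta by about one resolution width to capture their blur, then exclude them.
4. Take each worm's remaining median, which resists missed spots, and normalize to same-day room-air animals.
5. Count puncta separately, since their staining may not reflect potential.
6. Repeat without exclusion, because the bias has not been measured.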